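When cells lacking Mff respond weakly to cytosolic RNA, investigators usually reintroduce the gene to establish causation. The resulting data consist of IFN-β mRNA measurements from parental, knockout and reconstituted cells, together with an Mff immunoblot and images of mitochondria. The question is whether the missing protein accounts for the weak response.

Each measurement draws on two pools of protein. Let U be Mff unphosphorylated at the AMPK site, serine 146, and let P be the phosphorylated form. The immunoblot reports U + P. Fission is favored by P, while MAVS signaling depends on U. Hence neither a strong band nor restored fission implies sufficient U.

Stable wild-type expression can shift the balance far toward P. A failed rescue is then ambiguous, since either Mff is irrelevant or too little U was supplied.

To separate these cases, obtain a relative measure of P/(U + P):

R = (phospho-Mff/total Mff in the add-back) ÷ (phospho-Mff/total Mff in parental cells).

If R is well above one, the failure does not rule out Mff. Supply U by transfecting wild-type Mff without selection, stimulating about 24 hours later, and comparing eight-hour IFN-β with an empty-vector knockout. Alternatively, stably express S146A, which eliminates P at the cost of normal AMPK regulation.

Support is limited to plasmid-selected fibroblasts, so measure R before assuming that viral, inducible or knock-in systems behave alike.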